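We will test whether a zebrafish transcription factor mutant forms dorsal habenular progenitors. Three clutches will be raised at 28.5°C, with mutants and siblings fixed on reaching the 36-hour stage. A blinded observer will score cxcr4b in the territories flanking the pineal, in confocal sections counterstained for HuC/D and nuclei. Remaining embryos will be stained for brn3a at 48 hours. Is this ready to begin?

Review: Inferring a cell type from a marker always raises the question of what else is marked. Primers thought specific to one diatom genus, for instance, add a false species in Arctic samples by amplifying another.

For cxcr4b to mislead, another population must be mistaken for the target. That happens at 28 hours, when habenular expression has scarcely started and paired groups of pineal neurons can make a mutant without progenitors appear intact.

These embryos will be at 36 hours, when normal habenular expression is robust and can be scored beside the pineal in just such sections. Its absence from mutants alongside positive siblings will mean what the authors intend, and brn3a supplies the usual confirmation. I recommend proceeding without changes.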